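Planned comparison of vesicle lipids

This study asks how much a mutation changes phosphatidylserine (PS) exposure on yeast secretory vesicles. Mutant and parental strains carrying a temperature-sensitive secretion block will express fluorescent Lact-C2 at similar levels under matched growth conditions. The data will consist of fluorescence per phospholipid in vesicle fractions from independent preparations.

Matching conditions does not remove PS-independent fluorescence, which can make near-complete loss look modest, especially in synthetic medium. We will therefore process a probe-expressing, PS-free cho1Δ derivative in parallel. All strains will share one medium, rich if viability permits, containing 1 mM ethanolamine. For each preparation, exposure will be estimated as (mutant − PS-free) / (parent − PS-free), assuming equal background and linearity. Because background varies with medium and is poorly characterised, no outside value will be substituted. We will report uncertainty, compare the mutant with both controls, and draw no conclusion if those controls overlap.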